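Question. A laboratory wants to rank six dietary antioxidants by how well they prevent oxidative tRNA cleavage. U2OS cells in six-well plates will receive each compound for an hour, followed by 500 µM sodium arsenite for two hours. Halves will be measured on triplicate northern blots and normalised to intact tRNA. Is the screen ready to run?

Model answer. The screen assumes that its challenge works through the process that the candidates block. If a challenge reaches the readout by another route, even an excellent blocker scores as inactive, however many replicates are run.

Arsenite is called an oxidative stressor, yet the cleavage it induces can be untouched by the antioxidant N-acetylcysteine (NAC). Useful compounds could therefore be discarded. Yield reflects both the escape of RNases from their inhibitor RNH1 and oxidative inhibition of the ligase RTCB. Arsenite detectably causes only the escape. Peroxide causes only the inhibition, and would leave few halves to suppress.

The screen needs a different challenge: 100 µM menadione for two hours, which does both and whose effect NAC abolishes. Since not all laboratories find the same pattern, first run vehicle, 5 mM NAC, menadione, and menadione plus NAC, probing for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. NAC should remove the induced bands. It can also react directly with menadione, so confirm protection with a non-thiol antioxidant before ranking the six compounds.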